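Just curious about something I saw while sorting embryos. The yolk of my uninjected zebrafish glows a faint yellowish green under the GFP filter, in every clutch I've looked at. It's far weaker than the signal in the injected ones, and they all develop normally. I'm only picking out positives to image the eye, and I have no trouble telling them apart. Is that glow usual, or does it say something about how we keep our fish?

That glow is completely usual and says nothing bad about how you keep your fish. Zebrafish yolk is naturally autofluorescent, because it is packed with material supplied by the mother, including flavins and other compounds that give off yellowish green light under blue excitation. A faint, even glow in every clutch, with normal development, is just what healthy embryos look like.

It can vary a little with the mother, her diet and the microscope. A long-pass GFP filter lets the yellow through and makes it more obvious, whereas a band-pass filter makes it look dimmer and greener. The glow recedes as the yolk is used up over the first five days or so.

Since your positives are easy to pick and you are imaging the eye, there is nothing to change. If you ever get a borderline embryo, put an uninjected sibling beside it and judge by the head rather than the yolk. When mounting, simply turn the embryo so that the eye is nearest the objective and the yolk is out of the light path.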